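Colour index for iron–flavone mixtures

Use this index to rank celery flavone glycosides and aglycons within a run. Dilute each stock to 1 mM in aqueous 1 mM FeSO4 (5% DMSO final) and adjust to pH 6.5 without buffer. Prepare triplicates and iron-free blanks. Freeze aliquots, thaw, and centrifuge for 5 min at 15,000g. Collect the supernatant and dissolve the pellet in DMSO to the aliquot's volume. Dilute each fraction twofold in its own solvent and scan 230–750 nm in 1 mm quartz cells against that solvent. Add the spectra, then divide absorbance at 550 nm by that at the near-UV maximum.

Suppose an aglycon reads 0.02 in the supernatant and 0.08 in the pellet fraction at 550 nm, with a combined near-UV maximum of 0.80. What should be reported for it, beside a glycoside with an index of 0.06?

First we check that the spectra can be added. The pellet is restored to the aliquot's volume, and both fractions have the same dilution and path length, so they are on the same scale. We get 0.02 plus 0.08, or 0.10, at 550 nm, and dividing by 0.80 gives 0.125.

Now, four-fifths of that visible signal was measured in DMSO, which can shift bands and alter iron coordination, whereas a soluble glycoside would be read mostly in water. Could that create the ranking? Holding the denominator fixed, we would need a combined absorbance of 0.048 for a tie, so the pellet would have to be worth only 0.028. DMSO would have to inflate its reading nearly threefold. The charge-transfer band is broad, so a modest shift is unlikely to do that, and any dissociation of the complex would tend to lower the aglycon's colour. The solvent could affect the exact ratio, but is unlikely to reverse the order.

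We report an index of 0.125, or about 0.13, for the aglycon, ranking it above the glycoside at 0.06 by roughly twofold in this run. We label it as the combined supernatant and DMSO-dissolved pellet index, with 80% of the 550 nm signal in the pellet.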